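When you electroporate miRNA mimic into extracellular vesicles (EVs) captured on antibody-coated beads, it is unsafe to count whatever survives washing and RNase A as loaded cargo. EV-beads retain mimic through both treatments, even without a pulse. RT-qPCR cannot tell where that RNA sits, so the background shrinks the pulsed-to-unpulsed ratio and makes electroporation look poor. Extra washes or more RNase bring little further benefit.

The background comes from nonspecific adsorption of mimic to the coated beads, which bind it even without EVs. Whether the antibody or the bead material binds it, and why it survives RNase, are unsettled. Blocking helps without your needing to know either.

Block the beads before adding cargo. Incubate the EV-beads in electroporation buffer with 25 µg/mL poly(A) carrier RNA for 5 minutes at room temperature, as starting values. Add mimic to 10 ng/µL and pulse, keeping an unpulsed control. Transfer into 5 mM EDTA and ice for 45 minutes. Collect the beads magnetically, wash once with 200 µg/mL RNase A in TE, and rotate in fresh RNase solution for 20 minutes at room temperature. Quantify cargo relative to U6 RNA and the unpulsed control.

Blocking removes part of the background. For the clearest separation, also freeze the samples in RNase solution at −20 °C for three days, which lowers unpulsed signal more than pulsed signal. Expect to lose about half of the endogenous U6. Together, these steps bring measured loading to about that of conventionally electroporated free EVs.

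With background reduced, try 3 kV/cm alongside the customary 1 kV/cm (600 and 200 V in a 0.2 cm cuvette). The higher field gives more cargo signal on blocked, RNase-treated, frozen EV-beads, though this rests on a single comparison. That gain could reflect RNase-resistant aggregates rather than encapsulated cargo.

This behavior is established for HEK-293 EVs on anti-CD81 magnetic polystyrene beads with double-stranded mimic. With other beads, EVs or cargo, treat background as a live possibility. For a different system, or when blocking fails, compare unpulsed EV-beads with and without poly(A) after identical cleanup, and keep the blocker if it lowers cargo signal.

For free EVs, RNase alone is adequate, and carrier lowers measured loading in unfrozen samples, so leave it out.

For bead-bound EVs, block with poly(A) by default, keep the RNase step, and judge loading against an identically treated unpulsed control.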